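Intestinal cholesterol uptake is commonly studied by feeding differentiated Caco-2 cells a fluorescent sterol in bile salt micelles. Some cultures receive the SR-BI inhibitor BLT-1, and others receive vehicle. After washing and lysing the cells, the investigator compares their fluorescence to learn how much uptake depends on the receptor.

The choice of sterol matters more than the number of replicates. With 22-NBD-cholesterol, expect essentially no inhibition, even where 21-methylpyrenyl-cholesterol uptake drops by over 60%. An unchanged NBD signal therefore cannot exclude SR-BI. Because evidence is sparse and varies among laboratories, pilot both probes in your cells, then calculate replication from the responsive one. Before treating NBD as a passive control, test its response to carriers, ezetimibe and SR-BI or NPC1L1 knockdown. Its uptake can fall in Caco-2 cells given high-dose ezetimibe and in mouse macrophages lacking SR-BI.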